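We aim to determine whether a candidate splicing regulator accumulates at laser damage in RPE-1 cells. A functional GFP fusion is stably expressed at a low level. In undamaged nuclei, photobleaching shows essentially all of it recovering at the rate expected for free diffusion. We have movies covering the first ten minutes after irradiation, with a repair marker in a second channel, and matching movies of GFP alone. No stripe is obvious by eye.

The untreated movies will be analysed directly. A faintly expressed splicing protein can give a misleading negative when most of its molecules are held in spliceosomes and cannot relocate in time. Here, the photobleaching shows that nearly the entire population is already free. There is no sizeable engaged pool to release, so inhibitor pretreatments and an overexpression series are unnecessary for this question.

We will include nuclei in which the repair marker confirms damage. Following background subtraction, each frame will be scored as R(t) = [track(t)/track(before)] / [nucleus(t)/nucleus(before)]. The nuclear term corrects for overall fading during imaging. Equally sized undamaged regions will define a noise band around one, and the GFP control must not rise above it.

A trace above that band will count as recruitment, and a trace below it as exclusion. Time courses will be summarised by independent experiment, with confidence intervals. If they remain within the band, we will report that the fusion shows no detectable recruitment within ten minutes under these irradiation conditions.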